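A fluorescent marker beside a bacterial gene is meant to reveal when that gene gains copies. However, a duplication can include the gene and stop short of the marker, leaving the glow unchanged. Amplifications are then undercounted. Whenever detection depends on a second event, cases lacking that event are lost.

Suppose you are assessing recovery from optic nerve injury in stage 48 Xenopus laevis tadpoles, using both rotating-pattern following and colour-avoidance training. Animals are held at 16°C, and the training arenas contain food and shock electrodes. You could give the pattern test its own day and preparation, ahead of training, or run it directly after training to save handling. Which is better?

Pattern following also depends on a second event, so it can miss true recoveries.

| Part | Bacteria | Tadpoles |
|---|---|---|
| Property sought | Extra gene copies | Restored sight |
| Also required | Marker copied | Animal swimming |
| Missed case | Unmarked duplication | Sighted but still |

Practical experience suggests that satiated tadpoles swim little. Animals fresh from arenas containing food would therefore probably understate recovery.

Choose separate days. Gene copies can be counted directly, but here you must encourage the second event. Keep all groups in clean medium without food for 24 hours before the pattern test, after piloting for activity and health. Then resume meals immediately. Allow a day or two of recovery, a reasonable but untested interval, and feed before and throughout training.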